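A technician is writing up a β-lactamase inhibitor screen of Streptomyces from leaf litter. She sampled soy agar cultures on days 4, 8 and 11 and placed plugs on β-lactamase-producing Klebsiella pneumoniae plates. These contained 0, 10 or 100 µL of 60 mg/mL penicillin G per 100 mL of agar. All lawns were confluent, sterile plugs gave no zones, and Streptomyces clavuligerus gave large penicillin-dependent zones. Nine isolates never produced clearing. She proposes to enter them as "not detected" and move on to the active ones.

When can a blank plate hide an inhibitor because of the penicillin dose, and is that the concern here?

The concern arises when isolates have been tested only at the customary 6 µg/mL. With so little penicillin, partly inhibited β-lactamase probably still protects the lawn, and a strong control gives no warning. Here, 100 µL of a 60 mg/mL stock delivers 6 mg to 100 mL of agar, which is 60 µg/mL. Her plates therefore already cover 0, 6 and 60 µg/mL. The nine isolates were blank at the higher dose too, so her reading is right and no further dose is required.

How should she complete the record?

She should first note that the lawns were confluent at every dose and that both the sterile plugs and the positive control behaved properly. She should then enter each of the nine as "not detected," specifying soy agar, days 4, 8 and 11, the indicator strain and all three concentrations. Her early and late samples reduce the chance of having missed a brief period of production. The wording is appropriate because it describes what was tested and makes no claim about other media or activity below the assay's reach.

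How should she proceed with the active isolates?

She should begin by comparing each isolate's plates. Penicillin-dependent zones at both doses identify a candidate inhibitor, while clearing at the top dose alone points to a weaker or scarcer one. A zone on the penicillin-free plate indicates an antibiotic, which may mask an inhibitor. Next, she should extract candidates with methanol, since ethyl acetate can leave polar compounds behind. She should test whether those extracts block nitrocefin hydrolysis by cell-free indicator extract, alongside a solvent control. Finally, she should look for clavulanic acid by HPLC of imidazole-derivatized aqueous extracts, because a zone does not identify the compound responsible.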